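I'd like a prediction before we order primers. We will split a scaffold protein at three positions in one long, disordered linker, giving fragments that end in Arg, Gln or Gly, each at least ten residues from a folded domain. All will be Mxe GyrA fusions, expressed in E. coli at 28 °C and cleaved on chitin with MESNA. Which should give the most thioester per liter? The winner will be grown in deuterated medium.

People usually worry that a split will damage a fold, but your sites are all well clear of the domains. What matters more is that you're ranking candidates that must survive one stage to be useful in the next. The most reactive candidate looks best when you count only what reaches the final reaction, even if that same reactivity has destroyed much of it on the way.

Here the stage to be survived is expression. Judged on thiolysis alone, Arg and Gln should win and Gly should trail. But at 25–37 °C, the favored residues, Lys included, often lose 40–50% to hydrolysis in the cell. Nicely emptied beads would conceal that loss, and you could choose the construct that wastes the most deuterium.

My bet is Gly. In flexible linkers before this intein, it can lose less than about a tenth and still deliver tens of milligrams of fragment per liter if expression is good. It remains a bet, because laboratories disagree and even the same residue behaves differently at different sites.

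Induce all three in unlabeled medium at 25 °C for about six hours. On a gel without thiols, divide the fusion and free intein intensities by their masses to estimate the fraction already cut. Bind to chitin, also without thiols, and incubate for 12 hours or more at room temperature with 200 mM MESNA in strongly buffered HEPES, pH 7.4. Confirm the extra 124 Da of the thioester and rank by milligrams recovered per liter. Trial-ligate the leader before buying the heavy water.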